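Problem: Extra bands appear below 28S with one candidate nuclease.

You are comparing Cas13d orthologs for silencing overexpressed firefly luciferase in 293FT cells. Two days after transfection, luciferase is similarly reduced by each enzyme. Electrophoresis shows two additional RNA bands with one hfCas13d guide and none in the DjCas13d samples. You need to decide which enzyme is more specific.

Ribosomal RNA fragmentation does not track transcriptome damage across orthologs. DjCas13d can disturb hundreds of genes without producing bands, so never reject hfCas13d because of them. Loss of Cas13 protein is also an unreliable guide.

Instead, express untargeted mCherry from the same backbone for each enzyme, and transfect targeting and non-targeting guides in triplicate. After 48 hours, image at fixed exposure and subtract background. Calculate retention as targeting signal divided by that enzyme's non-targeting signal. Provided knockdown is similar, keep the enzyme whose retention is closest to one, whatever its gel shows.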